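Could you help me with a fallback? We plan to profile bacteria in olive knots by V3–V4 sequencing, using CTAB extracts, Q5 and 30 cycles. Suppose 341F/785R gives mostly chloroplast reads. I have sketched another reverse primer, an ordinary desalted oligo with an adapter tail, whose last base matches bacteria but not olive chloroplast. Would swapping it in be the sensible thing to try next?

Your fallback asks one base at the tip of a primer to do all the sorting, in a reaction that also corrects mistakes. An error-correcting system cannot tell a deliberate mismatch from an accidental one, so it tends to remove both, and the unwanted template becomes as good as any other.

Q5 proofreads. When your primer sits on chloroplast DNA, Q5 can trim off the unpaired base and extend what remains. You could get another library full of chloroplast and abandon a sound design, although a single terminal mismatch can nearly eliminate those reads without blockers. For olive this is a suspicion. The editing evidence comes from other primers and templates, and results are mixed, with one unexplained exception in grapevine galls.

So try the new primer, but order it with a phosphorothioate bond between its last two bases, which stops Q5 from trimming it. Alternatively, keep the ordinary oligo and use non-proofreading Taq. Then sequence a few representative knots with both the standard and the new primer, counting chloroplast, mitochondrial and bacterial reads separately. Chloroplast should almost vanish, while mitochondria will keep amplifying unless they also mismatch. With suppression confirmed, grapevine galls can provisionally be expected to give 30–90% bacterial reads, but size your run on the lowest fraction from your own knots. If chloroplast persists, recheck the alignment, the bond and the enzyme before scaling up.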